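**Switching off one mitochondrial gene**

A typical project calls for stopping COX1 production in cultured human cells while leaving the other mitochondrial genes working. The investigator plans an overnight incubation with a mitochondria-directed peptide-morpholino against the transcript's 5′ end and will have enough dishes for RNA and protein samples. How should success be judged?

Requiring unchanged RNA could disqualify a working reagent: in one human cell line, COX1 mRNA falls sharply soon after this treatment. Judge silencing by labeling newly made proteins at 24 hours. Quantify the transcript separately, including an internal-site conjugate, which spares it in that line.

The loss may reflect either interrupted translation or 5′ occupancy itself. Ribosome inhibitors behave inconsistently across laboratories and need testing in your cultures; failure to mimic the loss does not alone discredit the morpholino. When only COX1 is affected, accept the knockdown and document any depletion.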